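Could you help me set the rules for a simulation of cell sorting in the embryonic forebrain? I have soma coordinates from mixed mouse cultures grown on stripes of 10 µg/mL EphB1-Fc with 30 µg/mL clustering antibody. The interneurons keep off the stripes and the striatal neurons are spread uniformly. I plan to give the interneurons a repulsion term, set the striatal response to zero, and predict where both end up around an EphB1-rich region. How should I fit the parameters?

Such coordinates arise as moving cells turn away from stripes or halt on them. Halting can require more protein, so your uniform distribution does not justify a zero.

Before fitting, repeat your condition beside 50 µg/mL EphB1-Fc with 80 µg/mL antibody, each with matched Fc controls. For each population, calculate D_on/(D_on + D_off), where D is somata per area. If striatal values rise above 0.5 while controls stay there, confirm arrest by time-lapse imaging and add a dose-dependent stopping term. Two doses cannot pinpoint its threshold, so simulate a range.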